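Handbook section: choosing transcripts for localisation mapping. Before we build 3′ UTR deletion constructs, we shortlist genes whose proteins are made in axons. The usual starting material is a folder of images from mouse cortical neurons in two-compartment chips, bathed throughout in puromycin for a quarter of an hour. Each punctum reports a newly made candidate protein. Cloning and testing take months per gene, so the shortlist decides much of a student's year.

Ranking candidates by distal puncta is customary, but labelled cell bodies can contribute puncta even this quickly, promoting the wrong gene. Few data exist on which proteins do this, so retest each candidate.

1. Label axons alone, holding the treated side at lower volume to oppose leakage. Fix immediately to limit movement.
2. Inspect their cell bodies, because signal there means isolation failed.
3. Label only cell bodies in sister chips, with identical timing. Somatic puncta confirm labelling, while axonal puncta reveal crossover.
4. Shortlist genes whose step 1 density exceeds that of inhibitor-pretreated axons. Favour those also exceeding step 3's axonal density, since their case is stronger.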